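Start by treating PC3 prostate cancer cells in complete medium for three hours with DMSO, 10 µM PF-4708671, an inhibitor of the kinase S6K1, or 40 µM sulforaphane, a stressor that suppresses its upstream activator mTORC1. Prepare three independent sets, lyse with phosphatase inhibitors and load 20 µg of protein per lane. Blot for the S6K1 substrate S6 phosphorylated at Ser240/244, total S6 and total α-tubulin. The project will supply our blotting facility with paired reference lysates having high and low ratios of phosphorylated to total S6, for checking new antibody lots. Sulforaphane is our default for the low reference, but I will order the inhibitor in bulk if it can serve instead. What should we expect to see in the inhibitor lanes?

PC3 cells lack PTEN, and in complete medium they maintain strong mTORC1 signaling, so the DMSO lanes should carry abundant phosphorylated S6. PF-4708671 inhibits S6K1 in cells at 10 µM. Once the kinase slows, phosphatases strip S6 over tens of minutes, which makes three hours long enough for the existing signal to decay.

Other kinases could sustain the band. RSK phosphorylates S6, but mainly at Ser235/236, so it should contribute little to a Ser240/244 blot. S6K2 does phosphorylate Ser240/244 and is much less sensitive to this compound, so some signal may remain, possibly more than after strong mTORC1 suppression. However, the facility needs a reproducibly low ratio, and a residual band is compatible with that purpose. It also keeps the low reference measurable when antibody lots are compared.

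Feedback is another possible complication, because PF-4708671 increases phosphorylation of S6K1 itself at Thr389. That would confuse a blot for the phosphorylated kinase, but the enzyme remains inhibited while the drug is present, and this blot measures its substrate. Lysis dilutes ATP along with the drug, making appreciable rephosphorylation in a cold extract unlikely.

Loss of protein could also weaken the band without changing the fraction phosphorylated. Ribosomes turn over in days, however, so three hours should scarcely alter total S6. Dividing by total S6 corrects for small differences, while total α-tubulin provides a separate check on loading. The three independent sets will show whether the separation exceeds variation between preparations.

The inhibitor lanes should therefore show a clearly weaker Ser240/244 band than the DMSO lanes, probably with some residual signal, and essentially unchanged total S6 and α-tubulin. A reduction is very likely, although its depth relative to sulforaphane is less certain. The inhibitor should serve as the low reference, and the comparison can go ahead as planned as the basis for the bulk order.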